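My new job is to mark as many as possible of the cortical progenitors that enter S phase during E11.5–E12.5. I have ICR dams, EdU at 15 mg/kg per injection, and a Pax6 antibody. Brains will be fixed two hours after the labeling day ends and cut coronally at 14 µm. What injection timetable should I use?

Thorough coverage means dosing a pregnant animal repeatedly, and that can cost the litter when the young must later be delivered and nursed. On this very day, four-hourly EdU loses nearly all pups to stillbirth or abandonment, for reasons unknown. Anyone wanting adults has to settle for four injections six hours apart.

But that limit needs a birth and a nursing period, and my experiment has neither. These embryos will be fixed about a week before term, so perinatal survival places no constraint on me.

I can choose the interval for coverage in the ordinary way. I'll give six injections of 15 mg/kg, four hours apart, starting at noon on E11.5. Then I'll collect as planned, assess tissue condition as in any analog experiment, and count EdU among the Pax6-positive cells.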